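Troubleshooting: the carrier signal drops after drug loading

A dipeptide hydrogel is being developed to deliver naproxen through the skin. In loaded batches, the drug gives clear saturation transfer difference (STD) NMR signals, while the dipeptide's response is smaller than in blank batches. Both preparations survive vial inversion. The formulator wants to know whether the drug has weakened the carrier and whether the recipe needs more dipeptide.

Leave the recipe alone until you have located both components. These spectra resemble competition for a protein pocket, but fibres have no fixed number of sites. Even a bulky, visibly exchanging drug can join them and add solid material. Dipeptide STD can drop because more dipeptide is dissolved or because fibres release it more slowly, so the carrier could be softer, unchanged or stiffer.

1. Prepare loaded and blank gels with identical dipeptide concentrations. Replacing some dipeptide with drug would dilute it.
2. Once intensities plateau, record fully relaxed proton spectra against a coaxial standard. Rigid material is invisible, so each component's solid fraction is 1 − visible concentration/total concentration.
3. Record carbon-13 cross-polarisation magic angle spinning (CP/MAS) spectra on wet gel, since drying precipitates dissolved drug. Broad drug peaks suggest disordered incorporation. Sharp peaks matching pure drug, with extra powder diffraction reflections, indicate separate crystals.
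4. Saturate only the network, for example at 0 ppm against a 40 ppm reference, for 0.25–6 seconds. Calculate STD = (I₀ − Isat)/I₀ from the reference and saturated intensities. Fit STD(t) = STDmax[1 − exp(−kt)] and compare STDmax × k to limit relaxation and rebinding bias.
5. Combine the findings. Drug STD with broad CP/MAS peaks supports incorporation, and stiffening is plausible if more dipeptide is also solid. Weak STD without those peaks suggests surface contact, possibly with unchanged stiffness. Neither signal suggests dissolved drug. If dissolved dipeptide rises, expect softening and check for delayed gelation.
6. Measure proton T₁ while warming. Incorporated, exchanging drug should track the dipeptide, with similar values across its protons that diverge on melting. Strong negative nuclear Overhauser effects between the two also support association.
7. Confirm by rheology, treating changes near 10% in modulus or STD as possible noise.

These patterns rest on narrow evidence, and slower release is inferred, so check each formulation. STD also misses drug that exchanges too slowly.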